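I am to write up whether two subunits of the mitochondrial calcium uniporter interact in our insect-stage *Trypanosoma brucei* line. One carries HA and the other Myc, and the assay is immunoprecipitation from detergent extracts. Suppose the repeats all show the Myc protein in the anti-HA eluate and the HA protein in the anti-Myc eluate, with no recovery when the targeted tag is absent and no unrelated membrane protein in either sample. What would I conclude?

The ordinary move is to accept the interaction from those blots, and here that is correct.

The organism does remind me of a difficulty. In its ER membrane protein complex, at this same life stage, authentic subunits often come down together in only one orientation of the experiment, although experience differs from lab to lab. Anyone insisting on both orientations then throws out real members. Faced with that pattern, I would check how known subunits behave and look for shared migration on a native gel, where complexes remain intact.

But the blots I am supposing have no failed orientation. Each protein retrieves the other. Whatever makes reverse precipitations fail elsewhere, it would not have prevented either of these. The controls also address the usual alternatives, because recovery depends on the targeted tag and the beads aren't collecting membrane proteins indiscriminately.

My question is whether this pair interacts, and that evidence answers it. I'll put the inputs, both eluates and the controls in one figure and state that the two proteins interact.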